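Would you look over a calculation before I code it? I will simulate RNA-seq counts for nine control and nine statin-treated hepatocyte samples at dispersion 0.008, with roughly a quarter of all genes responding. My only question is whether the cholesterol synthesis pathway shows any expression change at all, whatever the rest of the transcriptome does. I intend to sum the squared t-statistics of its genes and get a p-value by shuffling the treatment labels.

Your calculation fits your question. Label shuffling does cause trouble in simulations this quiet when it is used in GSEA to claim enrichment. At dispersions no greater than 0.01, that analysis picks out many sets whose share of changed genes is merely average, and one would turn to unweighted preranked GSEA.

You, however, are asking whether anything in the pathway changes, and your statistic uses only that pathway's genes. If treatment affects none of them, the labels are interchangeable, which is just what shuffling assumes. A significant result from an average share of responders is a correct answer for you.

Normalise the full count matrix, take log expression values, and compute your sum. Reassign the eighteen labels 9,999 times, keeping nine in each group and each sample's genes together, and recompute the sum every time. If b shuffled sums equal or exceed the observed one, then p = (b + 1)/10,000.

Code it as you proposed, and report p < 0.05 as evidence that expression within the cholesterol synthesis pathway changes.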